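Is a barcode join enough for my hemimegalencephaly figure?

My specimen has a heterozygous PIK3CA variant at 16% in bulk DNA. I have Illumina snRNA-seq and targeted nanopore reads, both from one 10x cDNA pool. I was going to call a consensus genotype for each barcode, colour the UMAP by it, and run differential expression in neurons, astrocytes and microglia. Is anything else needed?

Yes, you need to verify the molecules as well. A valid barcode and a clean consensus can still give a badly inflated mutant count.

Genotype twice, building quality-weighted UMI consensuses and merging them by nucleus. The permissive run accepts any retained barcode. The strict run accepts a UMI only if Illumina assigned it to PIK3CA in that same nucleus.

Colour your UMAP and decide which types are carriers from the strict run, marking sparse types as undetermined. Use the larger permissive run solely for differential expression within carrier types, and see whether strict fold changes point the same way.

Experience with this is thin, and targets can also come out low, so check both runs against 2 × VAF × mean(1 − 0.5^n), with n molecules per genotyped nucleus. Yours should land around 16–32%. Raise read and UMI cutoffs if you are far above that.

Don't automatically delete microglia that remain mutant in the strict run. Their carrier status is disputed between labs, so test their DNA first, ideally nucleus by nucleus.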